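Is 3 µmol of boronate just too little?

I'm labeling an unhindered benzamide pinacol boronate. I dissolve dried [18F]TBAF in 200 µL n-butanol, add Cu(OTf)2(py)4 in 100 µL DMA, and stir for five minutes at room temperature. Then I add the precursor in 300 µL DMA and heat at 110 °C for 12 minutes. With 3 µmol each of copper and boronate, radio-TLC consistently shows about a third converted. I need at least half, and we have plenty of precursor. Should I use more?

Adding precursor is the usual response, and its flaw is that it can hide a poor order of addition. When copper is premixed with the boronate, or goes in last, conversion at low loading can be roughly halved, so the reaction seems to need more precursor than it does. The remedy in that case is to give copper and fluoride five minutes together at room temperature first.

Your procedure already does that before the boronate goes in. There is no missing step to recover, so yes, use more.

Try 5, 7 and 10 µmol in replicate, raising the copper alongside to keep it equimolar. The mass to weigh in mg is µmol × molecular weight / 1000. Leave your addition order, solvent volumes and heating unchanged so that loading is the only variable. Then take the lowest amount that reliably converts more than half the fluoride.

At that loading, confirm the product by HPLC co-injection. Also check with an authentic standard that the protodeboronated arene separates from it, since extra precursor can mean more of that impurity.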